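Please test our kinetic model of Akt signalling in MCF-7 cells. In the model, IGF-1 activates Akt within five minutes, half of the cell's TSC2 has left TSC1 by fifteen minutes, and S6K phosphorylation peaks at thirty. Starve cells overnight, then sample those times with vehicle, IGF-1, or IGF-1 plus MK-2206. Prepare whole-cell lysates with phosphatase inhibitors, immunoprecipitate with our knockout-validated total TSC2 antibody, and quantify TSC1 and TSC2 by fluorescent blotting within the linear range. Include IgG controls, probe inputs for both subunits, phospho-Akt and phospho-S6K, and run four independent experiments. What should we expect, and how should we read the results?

I expect the phosphorylation predictions to fare better than the dissociation. IGF-1 should raise phospho-Akt by five minutes, S6K should follow, and MK-2206 should suppress both, although a series ending at thirty minutes cannot establish a peak there. But Akt does not need to split TSC1 from TSC2 to activate mTORC1. The subunits form a stable complex, and phosphorylation can relieve inhibition by moving that whole complex away from Rheb at the lysosome. A whole-cell lysate erases this change of location. The main risk, which I think is substantial, is that the model has represented loss of TSC activity as physical separation.

Could I miss real dissociation? If half of all TSC2 leaves TSC1, the ratio of TSC1 to TSC2 in my precipitates should fall by at least half, which linear fluorescent blots across four experiments ought to resolve. Normalizing to recovered TSC2 handles uneven pull-down, the inputs reveal degradation, and the knockout validation and IgG controls make a spurious signal unlikely. Phosphatase inhibitors should preserve the phosphorylated state. Reassociation after lysis is harder to exclude, but dilution and cold work against it. Overly harsh detergent would show itself as poor TSC1 recovery in the vehicle samples.

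An unchanged ratio would therefore be informative, provided the inputs show that signalling worked. I would be wrong to read it as failed stimulation, and equally wrong to claim that it demonstrates relocation, which I am not measuring.

I will run the experiment as written, expecting a roughly constant ratio alongside strong, inhibitor-sensitive Akt and S6K phosphorylation. If the confidence interval at fifteen minutes excludes a halving, I will reject the bulk dissociation step and recast it as inactivation of an intact complex. If the ratio does halve, with stable inputs and prevention by MK-2206, the model will have survived a demanding test.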